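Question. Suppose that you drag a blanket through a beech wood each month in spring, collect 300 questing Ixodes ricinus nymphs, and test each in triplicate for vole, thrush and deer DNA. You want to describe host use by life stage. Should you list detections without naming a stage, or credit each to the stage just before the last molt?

Model answer. A past event is being dated from a durable trace. That is risky when several events could have left it, because an old trace passes for a recent one. In questing adults, larval host DNA can survive two molts and appear alone, so even a single host cannot be credited to the nymphal meal. Laboratories differ on this carryover, and anyone studying adults should check it.

The confusion requires two feeding stages, however, and these ticks are questing nymphs. They have fed only as larvae, so leaving the stage unnamed would waste information. Credit each detection to the larval meal. Count each host once per tick, divide its detections by all host detections, and report the results as shares of detected larval meals.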